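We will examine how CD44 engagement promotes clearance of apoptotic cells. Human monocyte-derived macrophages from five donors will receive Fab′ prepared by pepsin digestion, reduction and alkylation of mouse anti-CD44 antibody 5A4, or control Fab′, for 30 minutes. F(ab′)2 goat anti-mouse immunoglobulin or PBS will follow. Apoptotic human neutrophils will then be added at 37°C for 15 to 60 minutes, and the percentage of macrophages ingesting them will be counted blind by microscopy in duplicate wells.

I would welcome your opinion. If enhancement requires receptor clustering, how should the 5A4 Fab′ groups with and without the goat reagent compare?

Pepsin removes the antibody's Fc region and leaves a bivalent F(ab′)2. Reduction separates its two arms, and alkylation caps the hinge thiols so that they cannot rejoin. The resulting 5A4 Fab′ can occupy CD44 but cannot link one receptor to another. The goat F(ab′)2 restores that ability by joining neighbouring Fab′ molecules on the cell surface, since a reagent against whole mouse immunoglobulin recognises determinants retained in Fab′. Neither reagent has an Fc region, so the design separates occupancy from clustering without engaging Fc receptors.

If enhancement requires clustering, 5A4 Fab′ followed by PBS should give about the same percentage of ingesting macrophages as control Fab′, whereas 5A4 Fab′ followed by the goat reagent should give a clearly higher percentage. Control Fab′ with the goat reagent should remain at baseline. If occupancy alone were sufficient, 5A4 Fab′ would instead raise uptake without the second reagent.

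The comparison depends on the Fab′ staying monovalent, because re-formed dimers could cluster CD44 by themselves and raise uptake in the PBS group. That would require free hinge thiols to reoxidise, which is what your alkylation step prevents. There is little reason to expect appreciable dimer formation during these short incubations. The usual washes after each antibody step will also keep the treatment on the macrophages, leaving little free reagent to bind neutrophil CD44.

Make the comparison within each donor, averaging the duplicate wells and treating the five donors as the replicates. The separation should be easiest to see before uptake approaches a plateau. Enhancement confined to the group given both 5A4 Fab′ and the goat reagent would support your clustering model.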